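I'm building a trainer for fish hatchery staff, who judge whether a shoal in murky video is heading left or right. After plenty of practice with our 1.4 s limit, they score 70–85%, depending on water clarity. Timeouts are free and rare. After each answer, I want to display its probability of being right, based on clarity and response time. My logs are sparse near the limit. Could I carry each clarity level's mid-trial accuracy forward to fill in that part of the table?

That would probably make near-guesses look trustworthy. Once staff know the limit, they can become willing to answer on less and less evidence, even with free timeouts. Your rare timeouts fit that account.

Draft the table so that probability falls smoothly from its early peak to about 50% at 1.4 s for every clarity level, with clear water dropping furthest. Laboratory findings on this are inconsistent, so before release, fit your logged accuracy against response time, evaluate it at the limit, and adjust the table if it stays clearly above chance.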